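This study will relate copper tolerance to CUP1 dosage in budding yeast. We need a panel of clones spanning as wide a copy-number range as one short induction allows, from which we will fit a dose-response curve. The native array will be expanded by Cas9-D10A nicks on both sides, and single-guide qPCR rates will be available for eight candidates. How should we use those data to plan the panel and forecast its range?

The usual approach adds the best solo rate from each flank, which can both overstate the gain and select a slower pair. At native CUP1, two strong guides can be less than additive, while a moderate or nearly inactive partner can give faster expansion. We will therefore test our best guide with the strongest opposite guide and two weaker ones, in the finished strain. Triplicate three-day inductions will include single-guide and non-targeting controls. We will build the panel with the pair adding the most copies per generation, and forecast the average gain from that pair's measured rate.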